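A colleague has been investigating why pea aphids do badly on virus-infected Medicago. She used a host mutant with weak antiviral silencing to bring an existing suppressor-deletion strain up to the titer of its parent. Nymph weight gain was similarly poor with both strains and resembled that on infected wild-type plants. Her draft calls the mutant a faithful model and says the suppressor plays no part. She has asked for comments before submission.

Matching titers and comparing weights is the standard approach, but it assumes that the host mutation leaves the cause of poor growth unchanged. Aphids might refuse sap on one genotype and drink harmful sap on the other. Neither of the draft's claims follows from weight alone.

The revision needs all six combinations of host genotype and mock, parent or deletion inoculation, with measured titers. For each, she should weigh 24 or more day-old nymphs at the start and end of five days and calculate ln(final weight/initial weight)/5.

The essential additions are recovery and ingestion. Every group should go onto healthy wild-type Medicago for another growth interval, with rates judged against transferred mocks of the same host origin. Roughly 15 other adults per treatment should undergo 12 hours of electrical penetration recording. Their phloem ingestion time needs comparing with the corresponding mocks, both in total and in six-hour halves, as totals can obscure late effects.

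She can infer deterrence where aphids ingest less and recover, and toxicity where they ingest as much or more and do not recover. Remaining patterns are inconclusive. Any suspected deterrent should be quantified, and plants deficient in its synthesis tested for loss of resistance.

The paper should then turn on which treatment shares the mechanism of the parent strain in wild-type plants. Should the deletion strain share it at restored titer, the suppressor is not a required trigger, but may contribute through accumulation. Should the parent act differently only in the mutant, that reveals a latent suppressor activity and does not account for natural infection.

Plants expressing individual viral proteins and pairs would check the attribution, since proteins can mask each other. She should include any overlapping product shortened by the deletion.

This reasoning rests on narrow Arabidopsis evidence, so she cannot assume the same outcome in a legume. Toxicity would remain an inference, and transmission would remain untested.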